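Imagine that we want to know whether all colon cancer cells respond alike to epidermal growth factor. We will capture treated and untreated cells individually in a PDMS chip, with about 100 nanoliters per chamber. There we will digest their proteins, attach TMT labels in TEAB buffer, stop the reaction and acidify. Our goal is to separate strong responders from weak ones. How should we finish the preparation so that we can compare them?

You would probably reach for hydroxylamine to stop the labeling, as you do in tubes. But add formic acid after it inside PDMS, and you get bubbles and dark channels. Bubbles can shove aside the very peptides that would reveal a cell's response.

So use Tris: twenty nanoliters of a 200 millimolar solution, left for an hour. Its amine soaks up excess label. Now you can go to five percent formic acid, with the TEAB still there, and neither symptom appears. Give every cell, treated or untreated, that hour in Tris.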